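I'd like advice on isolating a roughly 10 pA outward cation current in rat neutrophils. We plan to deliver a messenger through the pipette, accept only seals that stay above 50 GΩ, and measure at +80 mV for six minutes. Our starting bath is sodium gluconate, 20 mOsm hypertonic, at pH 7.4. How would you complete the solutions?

Most people would worry about seal leak, but your criterion keeps that below about 2 pA. I am more concerned about relying on a poor substitute to stop a process entirely, since handicapped proteins often keep working. An enzyme deprived of one of its iron-sulfur cluster's three anchors can remain quite active after chemical rebuilding, probably because the weakened site refills.

Your equivalent is an anion channel given gluconate in place of chloride. Any current it passes would read as extra cation current, and be credited to your messenger.

In mouse and human neutrophils, dialysis opens the volume-regulated anion channel even in mildly hypertonic baths, and gluconate does permeate. I suspect that rats are similar. Since your messenger precludes perforated patch, start with 100 µM NPPB in the bath and a gluconate pipette solution near 150 mM ionic strength. Check that NPPB spares your target. Then switch pilot cells to chloride at six minutes, with and without blocker, correcting junction potentials. A rise in outward current without NPPB would support my suspicion, and adequate block should prevent it.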